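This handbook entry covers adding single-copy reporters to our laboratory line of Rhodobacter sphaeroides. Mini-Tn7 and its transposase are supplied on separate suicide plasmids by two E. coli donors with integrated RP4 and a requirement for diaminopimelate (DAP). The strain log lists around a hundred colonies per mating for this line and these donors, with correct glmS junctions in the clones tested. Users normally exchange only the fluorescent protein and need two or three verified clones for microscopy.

Use the standard three-strain mating. Wild-type R. sphaeroides can fail to give any integrants this way, and the remedies then are an added conjugal helper and prior expression of tnsABCD in the recipient. Our logged yield far exceeds what users need, so those additions would only create work.

1. Wash the recipient and both donors, because residual antibiotics can harm the mating partners.
2. Mix them in the logged proportions, pellet, and spot on antibiotic-free agar with DAP, which keeps the donors alive.
3. Incubate at 30°C for the logged time, so that earlier yields remain a useful guide.
4. Resuspend and plate on selective Sistrom's medium without DAP, which removes the donors and unmodified recipients.
5. Count recipients on nonselective plates and record resistant CFU divided by recipient CFU, so that any decline is noticed.
6. Restreak several colonies and test the junction by PCR, since resistance alone does not establish location.
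7. Check fluorescence and compare growth with the parent in imaging medium, because an insertion is not guaranteed to be neutral.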